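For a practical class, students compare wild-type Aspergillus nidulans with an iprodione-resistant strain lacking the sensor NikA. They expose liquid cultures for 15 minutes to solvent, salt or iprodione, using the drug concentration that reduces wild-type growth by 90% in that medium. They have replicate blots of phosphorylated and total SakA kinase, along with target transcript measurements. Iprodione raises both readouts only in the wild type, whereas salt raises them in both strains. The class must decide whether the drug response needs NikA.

**1. Which comparison settles the question?**

Compare the change from solvent to iprodione in the mutant with the same change in the wild type. The wild type responds and the mutant does not, so the ordinary reading is correct: the response requires NikA under these conditions.

A single concentration can mislead when it lies far above the one that inhibits growth. Excess drug may then enter the pathway by another route, making a resistant mutant respond and its sensor look unimportant. Here the class used the wild-type IC90, measured in the same medium, so dose divided by IC90 equals 1. There is no large excess and no mutant response to explain. They can proceed without a further dose series.

**2. How should the class work through its data?**

First, divide each phosphorylated SakA signal by total SakA, and normalize the transcripts to a stable reference gene. Second, compare each treated culture with its own strain's solvent control, checking that the replicates agree. Third, compare both strains with wild type that received no drug. Deleting a sensor can raise resting phosphorylation, so a visible band need not mean induction. Fourth, confirm that phosphorylation and transcripts support the same interpretation, as they do here. Finally, examine the salt samples. The mutant's response to salt shows that its downstream pathway still works and has room to respond, so a broken or saturated pathway does not explain the flat drug samples.

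**3. What belongs in the conclusion?**

The students should write that iprodione-induced SakA phosphorylation and target transcription require NikA at the wild-type IC90 after 15 minutes. They should give the actual concentration, medium and culture age, because the claim applies to those conditions. They should report resistance as a separate observation, since growth and acute signaling do not reliably predict each other.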